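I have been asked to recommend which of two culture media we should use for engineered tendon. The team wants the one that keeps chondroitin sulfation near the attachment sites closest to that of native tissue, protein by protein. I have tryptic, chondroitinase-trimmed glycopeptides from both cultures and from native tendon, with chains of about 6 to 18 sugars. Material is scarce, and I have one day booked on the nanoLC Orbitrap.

My recommendation depends on having a peptide and a sulfate count for the same molecule. I am tempted to switch polarities to protect the sulfates, but the extensive loss happens in HCD, and gentle ionization appears to cause little. Switching would cost me scans on weak precursors, and negative spectra sequence peptides poorly. I will stay positive and count from MS1. Counting from fragments could make all three materials look equally undersulfated.

I will use C18 with 0.2% formic acid, spray near 1.8 kV, and collect MS1 at 120,000 resolution over m/z 600–2000. Charges 2+ to 7+ will get HCD at 30% and 40% in a three-second cycle, recorded at 30,000 resolution from m/z 100.

Next I will search semitryptic peptides with serine additions of 993.2809 + 379.1115k + 79.9568s, where k counts disaccharides beyond the hexasaccharide and s counts sulfates, from zero to k + 3. The whole glycan will be a neutral loss, with tolerances of 5 ppm for precursors and 20 ppm for fragments. I can follow longer chains manually by their increments. Each hit needs three b/y ions, the bare peptide or linker ladder, and m/z 362.11, with 380.12 supporting eight or more sugars.

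After removing other modifications and adducts from the neutral monoisotopic mass M, I will calculate s = (M − peptide − 993.2809 − 379.1115k)/79.9568 and require an integer composition within 10 ppm. A fragment 212.0086 Da above the peptide means phosphoxylose, which I must exclude from the count. Sulfated xylose would add 211.9991.

Limited source loss has support from only one setup, without a direct polarity comparison, so I will overlay traces 79.9568 Da apart. Separate peaks support real glycoforms, while exact tracking suggests fragments. Native decorin should carry roughly one sulfate per GalNAc near the linker. If loss looks substantial, I will soften the source and call existing counts minimums.

Finally, I will compare sulfate distributions at matching peptides and chain lengths, and recommend the medium closer to native tendon. That ranking will say nothing about sulfate positions or whole chains.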